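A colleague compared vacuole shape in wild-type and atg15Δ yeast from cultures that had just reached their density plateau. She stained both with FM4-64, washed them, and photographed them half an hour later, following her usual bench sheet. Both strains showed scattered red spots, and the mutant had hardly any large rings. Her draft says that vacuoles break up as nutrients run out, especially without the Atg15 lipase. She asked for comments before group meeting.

These images cannot yet support fragmentation, because the spots may be dye on its way to the vacuole. FM4-64 enters at the plasma membrane and travels through endosomes. Half an hour covers that journey in growing cells, but early stationary wild type should be allowed about 3 hours. Cells lacking Atg15 or Pep4 take longer again, and many still show surface and punctate staining at that point. Simply giving both strains 3 hours could therefore still produce a false difference.

I recommend repeating the experiment as follows.

1. Choose the imaging time and work backwards. About 32 hours after dilution to OD600 0.2 is reasonable in synthetic glucose medium with casamino acids at 30 °C, provided your growth curves agree.
2. Prepare cell-free spent medium from each culture and use it throughout staining, washing and chasing. This is a precaution against fresh medium inhibiting internalization of vacuolar membrane proteins.
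3. Apply 2 µM dye for 5 minutes and wash it out.
4. Chase wild type for about 3 hours at 30 °C, and try 3, 4 and 5 hours for atg15Δ.
5. At each time, record the proportion of cells with a distinct rim, verified in transmitted light, and the proportion with spots or surface stain. Adopt each strain's earliest reliable time.
6. Offset the pulses so that culture ages match at imaging, since protein turnover carries on meanwhile. Also run wild type at the mutant's chase length.
7. If staining remains partial, report how often, and locate vacuoles by transmitted light or an independent marker. Verify that any protein marker stays on the rim, as many enter the lumen at this stage.

The delay has only been described qualitatively, its cause is unknown, and longer chases are not proven to overcome it in the mutant. Keep the fragmentation claim only if independently identified vacuoles also look fragmented.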